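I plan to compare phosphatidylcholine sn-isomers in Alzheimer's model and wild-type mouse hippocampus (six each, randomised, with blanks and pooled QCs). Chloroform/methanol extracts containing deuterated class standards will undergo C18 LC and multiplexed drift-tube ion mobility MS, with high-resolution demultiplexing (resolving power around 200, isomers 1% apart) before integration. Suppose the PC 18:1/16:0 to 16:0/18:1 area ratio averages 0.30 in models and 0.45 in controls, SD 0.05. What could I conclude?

The ratios correspond to PC 18:1/16:0 making up about 23% of the pair in models and 31% in controls. The difference of 0.15 has a standard error near 0.03, giving a 95% interval of roughly 0.09 to 0.21.

Sharpened areas might not track amounts exactly. Native drift peaks are roughly 2% wide, so separation depends on the computation, which narrows them to about 0.5%, half their spacing. The minor peak is still a third to a half of the major, far from disappearing into its tail. Misallocating a few percent of the total would shift both groups similarly, whereas explaining the result requires about eight percentage points to move in one genotype only. Class standards would not correct such bias, but randomised, identical processing makes it unlikely to follow genotype.

Saturation also deserves sizing, because PC 34:1 is abundant in brain, at roughly 5 to 10 nmol per milligram of tissue. Ion-source suppression affects closely eluting isomers nearly equally, but detector clipping preferentially reduces the major peak. Turning 0.30 into 0.45 would require losing a third of that peak selectively in controls. This implies severe overload and systematically different loading, which is unlikely with comparable extracts and would show in a diluted QC.

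The result supports a roughly one-third lower ratio of PC 18:1/16:0 to PC 16:0/18:1 in model hippocampus. Exact molar proportions would require calibration with isomer mixtures, and the ratio alone does not show which isomer changed or why.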